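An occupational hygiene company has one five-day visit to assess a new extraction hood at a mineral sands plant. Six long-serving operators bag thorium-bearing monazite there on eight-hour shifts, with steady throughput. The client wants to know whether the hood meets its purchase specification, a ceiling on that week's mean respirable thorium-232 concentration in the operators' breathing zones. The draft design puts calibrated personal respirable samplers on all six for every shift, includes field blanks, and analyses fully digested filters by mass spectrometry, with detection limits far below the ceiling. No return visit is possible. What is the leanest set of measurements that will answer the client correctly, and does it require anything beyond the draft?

Because the specification concerns airborne concentration during that particular week, your measurements need only describe the air around those operators over those shifts. Six people sampled for five days gives thirty filters covering the whole population of interest. Variation between workers and days is therefore captured directly. Sampling fewer would save a little analysis while introducing uncertainty that you could not return to resolve.

The operators' long service might suggest urine analysis or body counting, but those would largely reflect thorium accumulated over years and would say little about this hood. Thoron, its decay products and external gamma radiation matter for radiation dose, yet none enters the purchase criterion. Nor do you need a comparison with the hood switched off, since the client specified a ceiling and not a percentage reduction.

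On the analytical side, monazite is difficult to dissolve, and partial recovery would flatter the hood. Your filters are fully digested, which removes that concern. Mass spectrometry measures thorium-232 itself, so no assumption about equilibrium with its daughters is needed. Field blanks cover contamination, and the detection limits leave plenty of room. The high density of the grains is also accounted for, because respirable samplers select by aerodynamic diameter, as the respirable definition does.

Dust from elsewhere in the plant could reach the filters, but it still counts towards the breathing-zone concentration as the specification is written. Fixed samplers or airflow measurements might explain a failure without changing the verdict. Steady throughput gives no reason to suspect an artificially easy week, and an occasional pump fault would leave the mean well supported by the remaining filters.

Run the draft as it stands: full-shift personal respirable samples on all six operators for all five days, with field blanks, full digestion and mass spectrometry. Compare the blank-corrected, time-weighted arithmetic mean, with its measurement uncertainty, against the ceiling. I am confident this answers the client's question, and nothing further is required.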